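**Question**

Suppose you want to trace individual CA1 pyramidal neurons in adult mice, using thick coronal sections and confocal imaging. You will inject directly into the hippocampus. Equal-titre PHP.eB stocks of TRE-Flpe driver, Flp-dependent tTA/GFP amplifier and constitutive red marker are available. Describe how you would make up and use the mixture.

**Model answer**

PHP.eB crosses the blood–brain barrier poorly in some strains, but direct injection bypasses that barrier.

A customary dose can leave a less sensitive population apparently inert, as when guidance-protein stripes repel one kind of neuron but are too weak to stop another. This needs a target more demanding than the one the dose suits. Purkinje cells are such a target, requiring about 1:30, or 30–300 times the hippocampal driver. Here the target is CA1 itself, where the usual 1:10,000–1:1,000 works.

Mix 3 µl amplifier, 1 µl thousandfold-diluted driver and 1 µl twofold-diluted marker, giving 1:3,000. The amplifier remains concentrated because activation falls nonlinearly with genomes per cell. Inject 250 nl, and after three weeks trace separated neurons by native fluorescence.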